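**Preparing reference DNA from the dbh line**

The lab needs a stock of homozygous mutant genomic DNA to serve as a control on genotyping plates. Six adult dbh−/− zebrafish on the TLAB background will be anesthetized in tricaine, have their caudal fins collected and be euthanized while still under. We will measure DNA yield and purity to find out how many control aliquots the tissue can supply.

Use the standard anesthetic dose for this collection. The dose needs changing when dbh−/− adults must live on after a clip, because anecdotal experience is that they often die after 0.16 mg/ml tricaine and survive 0.08 mg/ml. These six fish will be euthanized without waking, so a weaker bath offers them no benefit.

1. Check the fish against the colony records, so that only the intended homozygotes are taken.
2. Prepare buffered tricaine at 0.16 mg/ml and set up the approved euthanasia method beside it, so that no fish can wake between stages.
3. Immerse one fish at a time and confirm that it no longer responds to touch, since it must be fully anesthetized for the cut.
4. Collect the fin with clean instruments into a labeled tube, because stray tissue would compromise a genotyping control.
5. Euthanize the fish immediately and confirm death as the animal protocol requires, since the anesthetic bath alone isn't a euthanasia method.
6. Extract and quantify the DNA as usual, and keep 0.16 mg/ml for these terminal collections.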